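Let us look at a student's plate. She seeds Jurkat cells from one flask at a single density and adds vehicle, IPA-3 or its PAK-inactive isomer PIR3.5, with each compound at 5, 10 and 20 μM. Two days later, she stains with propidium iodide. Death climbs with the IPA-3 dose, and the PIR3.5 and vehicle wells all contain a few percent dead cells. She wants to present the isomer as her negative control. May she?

Yes, she may. PIR3.5 becomes misleading in lines where it is toxic in its own right, sometimes more so than IPA-3. But her isomer wells match vehicle in the very cells, density, doses and duration she is reporting, so that difficulty is absent. She should plot all three treatments and draw the ordinary conclusion that IPA-3 kills these cells and that redox chemistry common to both compounds is an unlikely explanation. As with any inhibitor, assigning the death to PAK itself still takes an independent way of suppressing the kinase.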